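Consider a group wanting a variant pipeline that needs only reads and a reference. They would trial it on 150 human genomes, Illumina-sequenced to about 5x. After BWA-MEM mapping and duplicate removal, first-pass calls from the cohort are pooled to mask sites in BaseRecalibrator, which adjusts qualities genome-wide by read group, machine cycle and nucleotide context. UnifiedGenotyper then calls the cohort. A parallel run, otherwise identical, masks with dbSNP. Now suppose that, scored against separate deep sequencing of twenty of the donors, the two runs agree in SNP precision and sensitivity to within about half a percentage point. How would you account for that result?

Let's ask what the mask actually does. BaseRecalibrator treats every mismatch outside it as a sequencing error and estimates error rates in broad bins of read group, reported quality, cycle and context. The mask only has to remove enough real variation that the remainder is small beside the true errors.

Roughly one human base in a thousand differs from the reference, comparable to the error rate at Q30, so masking matters. Could 5x be too shallow to build the mask? Most variants in any one person are common, and across 150 donors we have about 750x with which to find them. We mainly miss rare ones. If a few percent of each person's variants escape, we add a few mismatches per hundred thousand bases, shifting Q30 by roughly a tenth or two of a Phred unit. That will change very few calls, and dbSNP misses some rare variants too.

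We might also worry about circularity, since the same reads supply the mask and the final calls. But masking a site gives it no favourable prior in UnifiedGenotyper. It only leaves that site out of tables built from vast numbers of bases, and those tables retain no memory of individual positions. False first-pass calls hide some real errors, but they would have to hide a sizeable share of a bin's errors to matter, and most errors never become calls. We are also scoring against separate deep sequencing, where reinforced random errors would count against us.

So we should take the agreement as real and expected. Both masks remove nearly the same mass of true mismatches, giving nearly the same recalibration tables, and the same caller then sees almost identical evidence. Recalibration mostly moves borderline calls anyway, which narrows any gap further. For SNP calling in a cohort of this size and depth, the group can use its own first-pass calls in place of dbSNP.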